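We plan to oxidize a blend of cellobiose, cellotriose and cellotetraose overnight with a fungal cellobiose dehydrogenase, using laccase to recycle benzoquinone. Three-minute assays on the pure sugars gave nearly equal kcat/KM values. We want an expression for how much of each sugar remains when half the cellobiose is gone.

Each sugar draws on the same free enzyme, so its concentration cancels when two rates are divided: d[A]/d[B] = S[A]/[B]. Integrating, with f as the fraction converted, gives

S = ln(1 − fA)/ln(1 − fB).

When half of cellobiose, B, remains, the remaining fraction of A is therefore 0.5^S.

Simple competition equates S with the kcat/KM ratio. However, apparent constants from brief assays can understate the preference for longer chains, and separate time courses can miss it too. If S is actually three, only an eighth of A remains where you expected half.

Therefore, obtain S from the blend itself. Run an equimolar mixture and each sugar alone, in triplicate, with your overnight acceptor system and equal enzyme per reducing end. Quantify every sugar and acid chromatographically during partial conversion, say at 1, 3 and 7 hours. Check that each chain length's total stays constant, since hydrolysis mimics selectivity. If S drifts, test added products.

Evidence for this discrepancy comes from one enzyme, so let your measured S decide.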